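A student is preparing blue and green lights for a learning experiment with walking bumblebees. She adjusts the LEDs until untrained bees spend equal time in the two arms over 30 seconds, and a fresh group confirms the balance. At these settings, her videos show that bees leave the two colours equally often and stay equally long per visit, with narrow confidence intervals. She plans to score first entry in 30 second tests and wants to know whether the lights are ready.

**When can equal time conceal unequal first choices?**

This happens when one light holds animals longer. Balancing time then tends to dim that light until fewer animals enter it first.

**Does that apply to these bees?**

It does not, because their leaving rates and stays are equal. Time is roughly the fraction entering multiplied by the mean stay, so equal times with equal stays imply about equal entry.

**What should she do next?**

She should keep the settings and run her 30 second tests with the usual controls.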